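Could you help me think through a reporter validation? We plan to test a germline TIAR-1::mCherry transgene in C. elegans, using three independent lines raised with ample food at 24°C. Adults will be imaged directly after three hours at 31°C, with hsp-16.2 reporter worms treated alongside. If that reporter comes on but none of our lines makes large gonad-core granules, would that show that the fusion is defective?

Your control confirms that the challenge arrives, but says little about the condition of the animals receiving it. Days spent in one environment can suppress a particular capacity, and a correctly run test needn't restore it. Some cancer cells, for example, barely form colonies in serum-rich agar after a spell in low serum, and the reason is unknown.

All three of your lines share a warm upbringing, so all could fail together. Their agreement would look convincing, and you might discard a sound construct.

Worms reared at 24°C lose nearly all their large core granules whether or not they carry a tag, possibly because they acclimate. They still induce hsp-16.2 and form oocyte granules. Despite the custom of growing germline transgenics warm, rear yours at 20°C from hatching and heat them 18–20 hours after mid-L4. Stain untagged worms raised beside them for CGH-1, expecting about nine in ten to have large core granules. Suspect the fusion if those respond while visible mCherry stays diffuse. If the transgene silences at 20°C, tag the endogenous gene instead.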